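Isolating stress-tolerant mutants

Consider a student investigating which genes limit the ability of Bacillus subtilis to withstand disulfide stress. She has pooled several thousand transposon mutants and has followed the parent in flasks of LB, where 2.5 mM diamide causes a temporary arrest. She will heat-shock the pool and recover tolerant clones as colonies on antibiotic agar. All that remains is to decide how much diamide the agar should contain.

The flask concentration is likely to prevent colonies altogether. The probable reason is that a suspension depletes diamide collectively, whereas a solitary cell faces a supply continually renewed through the agar. She should therefore titrate around one tenth of it, using fresh plates at 0, 60, 125, 250, 375 and 500 µM with her actual pretreatment, antibiotic and inoculum. The correct dose yields well-separated colonies free of satellites after 40 hours. Halving it can let poorly tolerant cells through, and doubling it can suppress everything, so each new strain or medium requires its own titration.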